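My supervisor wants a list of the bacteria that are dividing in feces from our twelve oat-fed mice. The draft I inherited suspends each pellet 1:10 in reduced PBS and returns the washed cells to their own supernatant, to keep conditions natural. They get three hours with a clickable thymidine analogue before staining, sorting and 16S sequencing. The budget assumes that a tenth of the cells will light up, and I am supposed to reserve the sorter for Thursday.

I cannot count on that tenth. Such dilute supernatant gives essentially no EdU labeling, probably because it cannot sustain replication, and extra sorter hours would not help. I will mix it 1:1 with reduced BHI broth containing hemin, which should label about as well as broth alone. Since experience with this mixture is limited, Thursday waits until I have measured the positive fraction in our mice, alongside pure-broth and clicked no-EdU tubes. My list will describe bacteria able to replicate in that mixture, which may differ from those dividing in the gut.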